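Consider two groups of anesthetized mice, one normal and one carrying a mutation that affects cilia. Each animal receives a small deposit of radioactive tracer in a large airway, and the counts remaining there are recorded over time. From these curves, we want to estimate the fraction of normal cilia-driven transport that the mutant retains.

Define percent cleared as P(t) = 100 × [1 − N(t)/N(0)], where N is the count, and call its initial slope S. Both ciliary beating, c, and expiratory airflow, a, move tracer, so S = S(c, a).

Living mice give S(mutant, a)/S(normal, a). This ratio can be around 0.8 even for immotile cilia, because quiet breathing alone transports mucus well.

Subtraction would require S(c, a) = S(c, 0) + S(0, a). But either mechanism alone achieves most of the normal rate, so their sum would far exceed it. They are not additive, and airflow must be removed physically.

Death sets a to zero while cilia continue beating. Then S(normal, 0) stays near the live rate, and S(0, 0) is about zero. Therefore, euthanize, deposit tracer immediately, and image the horizontal body at 37°C. Fit roughly the first five minutes and calculate:

Retained transport (%) = 100 × S(mutant, 0)/S(normal, 0).

Findings vary among laboratories, so verify both endpoints with normal and known immotile mice. Proportionality between those endpoints remains unestablished.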